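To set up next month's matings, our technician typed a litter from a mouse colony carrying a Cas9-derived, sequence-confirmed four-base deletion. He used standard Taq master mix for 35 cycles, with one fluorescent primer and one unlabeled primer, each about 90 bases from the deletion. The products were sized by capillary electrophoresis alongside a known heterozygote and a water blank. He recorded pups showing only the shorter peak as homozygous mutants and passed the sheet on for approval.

His procedure is appropriate. Tiny deletions cause trouble when a primer is laid across the edited site and a band is taken as proof of wild type. With the customary 1.5 mM MgCl₂, Taq may extend that primer despite the mismatch. Anyone using that design should try both hotter annealing and less magnesium on known mutants, since laboratories differ on what works. Heat may be sufficient in runs of 16–30 cycles. A tight window around 0.8–1.0 mM can exclude indels even at 40–45 cycles, with wild type still visible at about one part in a hundred.

Here, however, both primers bind sequence shared by the two alleles. Both alleles are meant to amplify, and the instrument tells them apart by length, easily resolving four bases. There is no mismatched priming to suppress.

Review the traces in the normal way. The blank should be empty, and the heterozygous control should show two peaks about four bases apart. Score the longer peak alone as wild type, both as heterozygous and the shorter alone as homozygous. Repeat weak traces, then approve the sheet.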